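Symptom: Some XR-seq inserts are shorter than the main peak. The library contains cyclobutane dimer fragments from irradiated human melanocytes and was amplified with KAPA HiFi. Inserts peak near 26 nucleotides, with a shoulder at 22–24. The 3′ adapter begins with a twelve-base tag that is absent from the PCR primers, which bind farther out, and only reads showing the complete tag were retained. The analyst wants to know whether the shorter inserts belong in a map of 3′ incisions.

Explanation: A trimmed read ends at the incision only if the bases removed were really ligated adapter. This can fail when a PCR primer covers the adapter's start. KAPA HiFi can then amplify unligated fragments from similar bases within the insert, and trimming leaves an end too close to the lesion. The sign is an excess of the adapter's first three bases in the downstream genomic flank, mainly in short reads. In such libraries, matching reads are discarded at all lengths, together with matching background sites.

Here, every retained read carries a complete tag that the primers could not have supplied. These fragments were ligated, and products primed within an insert would have failed the tag requirement. Keep the shorter inserts and map the ends as usual.

Action:

1. Trim the tag and everything after it. Align with mismatches allowed, so that reads with deaminated cytosines are retained.
2. For each length, multiply the read count by the peak positional dipyrimidine frequency. Set the length boundaries where this score falls sharply, typically around 22–30 nucleotides in human cells.
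3. Record the incision immediately beyond each read's 3′ base. That base has the highest coordinate in a plus-strand alignment and the lowest in a minus-strand alignment.
4. Retrieve the flanking reference bases on the read's strand and compare them with background sites. Keep reads and sites followed by the adapter's first three bases. Excluding them would lose roughly 1–2% of genuine cuts and correct nothing.
5. To locate the lesions, select reads whose only mismatch is cytosine to thymine and plot its position by length. Expect most to lie 4–10 nucleotides from the 3′ end.
6. Count incisions across the whole accepted range, including the part of the shoulder that falls within it.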